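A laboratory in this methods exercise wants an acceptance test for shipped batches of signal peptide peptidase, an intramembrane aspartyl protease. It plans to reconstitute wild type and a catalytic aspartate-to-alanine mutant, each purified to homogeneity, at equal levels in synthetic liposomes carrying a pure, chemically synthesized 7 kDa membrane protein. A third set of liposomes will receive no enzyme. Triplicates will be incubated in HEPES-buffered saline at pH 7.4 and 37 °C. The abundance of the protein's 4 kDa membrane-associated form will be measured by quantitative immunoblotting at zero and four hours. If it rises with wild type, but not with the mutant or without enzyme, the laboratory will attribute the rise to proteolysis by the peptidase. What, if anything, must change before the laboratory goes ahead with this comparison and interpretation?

The amount of the 4 kDa form reflects its production minus any further cleavage, aggregation or escape from the membrane. Such losses could hide real activity at four hours, as could unsuitable lipids or poor substrate orientation. They would make a negative result ambiguous, but the laboratory proposes to interpret only a rise, so the question is whether anything else could produce one with wild type alone.

A membrane-associated form could accumulate because more is synthesized, less is degraded, or an existing pool is recruited to the membrane. In cells, each would be a serious alternative. These liposomes, however, contain no translation, trafficking or degradation machinery, and the starting material is a pure 7 kDa protein, leaving no reservoir of the smaller form to recruit or protect.

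A contaminating protease could generate the fragment, but both enzymes are homogeneous, and a trace contaminant would have to accompany wild type while being absent from a point mutant. Spontaneous breakdown would appear in the liposomes without enzyme. Effects of inserting protein into the bilayer are covered by the mutant, which is present at the same level.

The band might instead be intact substrate migrating anomalously, or a piece of the peptidase. A conformational change would have to survive denaturation, develop over time and require the catalytic aspartate, which is far less plausible than cleavage. A peptidase fragment should not be recognized by an antibody against the substrate.

Finally, signal peptide peptidase needs neither partner subunits nor ATP, so the simple buffer omits no essential cofactor. Its preference for substrates with short ectodomains affects whether cleavage occurs, without changing what a positive result means.

Nothing needs to change. A reproducible rise with wild type, absent from both controls, can be attributed to proteolysis by the peptidase with high confidence, and the laboratory should proceed as planned.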